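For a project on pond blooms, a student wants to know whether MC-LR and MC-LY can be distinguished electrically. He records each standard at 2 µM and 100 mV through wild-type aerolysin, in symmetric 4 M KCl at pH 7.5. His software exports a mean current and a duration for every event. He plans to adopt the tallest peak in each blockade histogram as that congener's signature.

1. What would a quick reading of those peaks get wrong?

It could mistake overload for a molecular signature. Aerolysin takes up microcystins efficiently and may keep them for hundreds of milliseconds. At 2 µM, blockades can develop two levels and fail to end. An event mean then blends both levels, while the occupied pore supplies few new events.

2. How should he repeat the measurement?

He should lower cis MC-LR to about 50 nM and MC-LY to 25 nM at most, since MC-LY can stick even at 50 nM. Both need recording at 160 mV, which shortens MC-LY's stay and keeps conditions matched. With over 500 events each from at least three pores, he can compare Gaussian fits of 100 × (open current − blocked current)/open current.

3. How will he know that the loading is right?

The overload boundary has not been pinned down, so he must read the raw current. Flat blockades followed by full recovery are usable, even below one per second. Steps or lasting blocks mean that he should dilute further and recheck the voltage.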